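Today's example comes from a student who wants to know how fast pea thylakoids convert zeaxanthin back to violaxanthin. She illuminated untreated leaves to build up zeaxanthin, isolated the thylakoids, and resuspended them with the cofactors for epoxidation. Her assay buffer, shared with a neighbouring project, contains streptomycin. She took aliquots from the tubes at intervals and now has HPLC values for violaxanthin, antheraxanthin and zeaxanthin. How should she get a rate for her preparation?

Plot zeaxanthin as a fraction of the three pigments against time, and take the initial downward slope, just as you normally would. When would the antibiotic worry us? In leaves, streptomycin can slow epoxidation even while Fv/Fm matches the controls, possibly because it blocks photosystem II repair. But look at where she added it. Her leaves were untreated, and the drug met only isolated membranes, where it does not inhibit the epoxidase. That indirect route is absent here, so she can report the slope as her preparation's rate without any correction.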